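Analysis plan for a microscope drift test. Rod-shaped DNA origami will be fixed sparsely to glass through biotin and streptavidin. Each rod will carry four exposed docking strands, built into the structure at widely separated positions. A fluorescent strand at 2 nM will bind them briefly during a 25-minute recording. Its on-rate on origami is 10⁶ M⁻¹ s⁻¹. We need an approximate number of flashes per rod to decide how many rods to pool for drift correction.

We will calculate the yield from the design. Paper capacity misleads on Dynabeads MyOne Streptavidin C1 saturated with biotinylated linker and then hybridized with docking strands, where flash counting finds roughly a thousandfold fewer sites. Our docking strands are built into origami, the very system the on-rate comes from, and streptavidin only holds the rods down. No bead capacity or linker loading enters the calculation.

Expected events equal sites × on-rate × concentration × time, or 4 × 10⁶ × (2 × 10⁻⁹) × 1,500 = 12. We will set the pool size assuming about a dozen flashes per rod.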